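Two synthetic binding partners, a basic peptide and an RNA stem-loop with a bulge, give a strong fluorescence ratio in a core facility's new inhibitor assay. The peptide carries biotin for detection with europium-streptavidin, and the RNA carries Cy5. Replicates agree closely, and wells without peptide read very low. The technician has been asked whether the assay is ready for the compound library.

**1. What is the usual first move, and what does it miss?**

Most people would compare complete wells with no-peptide wells and approve the wide gap. However, omitting peptide removes specific and nonspecific signal alike. In Tat-TAR TR-FRET, streptavidin can give intense signal that resists even a huge competitor excess, so real inhibitors look inactive. Moving biotin to the RNA does not cure this.

**2. Which experiment should decide readiness?**

Try to abolish the signal, measured as R = emission at 665 nm / emission at 615 nm. Substitute labeled bulge-deleted RNA, then tagged arginine-substituted peptide. Each should push R toward the no-peptide value, though the RNA mutant may leave a remainder. Next, add unlabeled versions of both mutants and both wild-type partners separately. Only the wild types should compete.

If the assay fails, rebuild it with europium anti-FLAG, a short 5′-Cy5 hairpin and an N-terminal FLAG peptide spanning the motif and a few native neighbors. Repeat the challenges, and accept lower brightness in exchange for displacement. Lengthening the RNA to recover counts can bring back bulge-independent signal.

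This preference rests on Tat-TAR in a single buffer. Streptavidin remains usable wherever it passes these challenges.

**3. What remains once specificity is established?**

Titrate the partners against each other, beginning near 50 nM apiece. Adjust antibody afterward from about 2.5 nM, since too much depresses the reading. Allow 30 minutes for partners and compounds, then another 30 with antibody.

Approve screening when Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| exceeds 0.5 for uninhibited versus competitor-treated wells.

Verify hits by gel shift, then measure viability and both target-dependent and target-independent activity in cells. Expect to lose nearly all of them. Cellular potency well beyond biochemical potency hints at a different mechanism.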